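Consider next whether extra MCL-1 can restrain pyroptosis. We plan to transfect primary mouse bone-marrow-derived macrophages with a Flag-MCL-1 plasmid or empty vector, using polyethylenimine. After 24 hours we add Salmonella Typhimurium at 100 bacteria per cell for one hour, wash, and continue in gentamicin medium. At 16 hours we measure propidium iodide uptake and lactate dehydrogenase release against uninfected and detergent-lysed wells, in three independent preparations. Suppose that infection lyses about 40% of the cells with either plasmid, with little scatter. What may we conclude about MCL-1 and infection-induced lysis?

Your readout averages over every macrophage in the well, so the key number is the fraction that actually makes extra MCL-1. Primary bone-marrow-derived macrophages transfect poorly with polyethylenimine, because they degrade much of the internalised DNA and respond defensively to what reaches the cytosol. As a rough estimate, I would expect a few percent to express it, with 10% being optimistic. At 100 bacteria per cell, nearly all will encounter Salmonella.

If 5% express MCL-1 and are completely protected, lysis falls from 40% to 38%. If their risk is halved, it falls to 39%. Even tight replicates would struggle to resolve that. To bring lysis down to 30%, you would need a quarter of the cells to be fully protected, or half to have their risk halved.

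Cytosolic plasmid can also activate AIM2 and cGAS, killing some of the successfully transfected cells and priming others with interferon. Empty vector matches that disturbance, but cannot restore the lost expressing cells. A Flag band on a blot would not settle the matter, since a few strong expressers can produce one.

You could conclude only that this transfection did not change bulk lysis. That is the likely outcome whether or not MCL-1 protects, so it would not show that MCL-1 is ineffective. Measure the Flag-positive fraction at infection, then use lentiviral or retroviral transduction with selection, or modified mRNA, to reach most cells. Confirm that MCL-1 stays elevated during infection, and repeat the comparison.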